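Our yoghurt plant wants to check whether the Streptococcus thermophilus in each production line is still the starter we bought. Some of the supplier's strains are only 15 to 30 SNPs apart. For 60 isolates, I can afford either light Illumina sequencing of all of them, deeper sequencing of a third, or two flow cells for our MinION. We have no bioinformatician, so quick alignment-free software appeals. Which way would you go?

I would choose light Illumina sequencing of all 60, provided it delivers about 30× each. The genome is only 1.8 Mb, so that means roughly 200,000 pairs of 150-base reads per isolate. Sequencing a third leaves lines poorly sampled, and MinION is harder to validate at 15 SNPs without help.

1. Include the supplier's strains, even if they displace some isolates, and sequence two in duplicate. Pick several colonies from any blended starter.
2. Trim with fastp and check each sample's depth, which you can do in Galaxy.
3. Use the alignment-free SKA2, running ska build with k of 31 and then ska distance. First run ska cov on a few samples, including the shallowest, and use its cutoff as --min-count in the build. Expect about 3 at 20×, where the default of 5 can hide most SNPs and make different strains look alike.
4. Below about 20×, map to your starter's assembly with Snippy and inspect the reads at the positions separating the supplier's strains, treating uncovered sites as unknown.
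5. Check that ska nk shows roughly 1.8 million split k-mers per isolate, that duplicates differ by no more than about two SNPs and that the supplier's strains separate. Accept a match when an isolate is within about five SNPs of your starter and clearly further from the others, and resequence anything ambiguous.

If the quote is for less than about 10×, sequence fewer isolates more deeply, covering every line.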